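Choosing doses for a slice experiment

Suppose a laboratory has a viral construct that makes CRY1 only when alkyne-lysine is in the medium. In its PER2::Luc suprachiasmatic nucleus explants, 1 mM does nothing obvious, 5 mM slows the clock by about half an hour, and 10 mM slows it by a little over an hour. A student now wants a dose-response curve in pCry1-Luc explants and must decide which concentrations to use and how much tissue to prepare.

Begin by asking what each reporter does to the clock. PER2::Luc replaces one of CRY1's binding partners with a fusion protein, while pCry1-Luc leaves that partner intact. The fusion line appears less sensitive to added CRY1, so copying its curve risks understating every response and discarding a useful dose.

Add 0.7–1 h to each estimate. The student should anticipate nearly an hour at 1 mM, approaching an hour and a half at 5 mM, and about two hours at 10 mM. Multiplication would fail at the lowest dose, since twice zero is still zero.

Keep 1 mM and size the groups for a discounted effect there. For two comparisons against vehicle at 80% power, n ≈ 19 × (SD/effect)² + 1. With an SD of 0.5 h and an effect of 0.6 h, that means 15 explants per group. Prepare a quarter more at 10 mM, where damping can make the period unmeasurable.

These adjustments rest on sparse evidence and an untested mechanism. Refine them by piloting both lines with the same virus batch.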